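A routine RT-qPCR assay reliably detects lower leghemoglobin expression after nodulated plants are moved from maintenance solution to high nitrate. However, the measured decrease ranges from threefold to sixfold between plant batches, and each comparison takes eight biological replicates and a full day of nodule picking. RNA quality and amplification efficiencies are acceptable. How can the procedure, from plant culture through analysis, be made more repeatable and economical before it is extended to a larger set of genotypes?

Standardize the plants' nitrogen exposure first, because culture is the likeliest source of variation. Threefold versus sixfold is only one cycle, so some spread will remain. Check existing delta Ct values to see whether the controls or the treated plants vary more.

1. Stabilize the baseline. Even 0.5 mM nitrate in the maintenance solution, which permits nodulation, can partly repress leghemoglobin, at least in Lotus, and shrink the measured decrease. Use nitrogen-free B&D from inoculation and washed substrate, with a fixed inoculum and plant age.

2. Control the dose. Flush with three pot volumes of 10 mM KNO3, or KCl for controls, and check drainage with nitrate strips.

3. Fix the timing. Run one pilot at 24, 48 and 72 hours, choose the earliest point with consistent repression, and always harvest at the same hour. If your old solution contains nitrate, include plants raised on it to check whether removing nitrate gives a larger, steadier response.

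4. Reduce picking. Freeze the whole nodulated root zone, since leghemoglobin is nodule specific. Validate this once against picked nodules. For genotypes with different nodule mass, pick five to ten mature crown nodules per plant instead.

5. Pool three plants per pot. Four pots per treatment may suffice, but confirm this from the pilot variance.

6. Include wild type in every batch and use two reference genes unaffected by nitrate. Test the genotype by treatment interaction on delta Ct, with batch as a block.

Screen with this smaller design, then confirm candidates in an independent batch with full replication.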